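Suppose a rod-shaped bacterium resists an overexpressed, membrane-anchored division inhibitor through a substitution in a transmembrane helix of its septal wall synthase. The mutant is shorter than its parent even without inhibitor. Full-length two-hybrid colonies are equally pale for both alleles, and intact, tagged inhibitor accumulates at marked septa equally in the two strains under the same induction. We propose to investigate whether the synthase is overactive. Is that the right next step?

Two-hybrid colour arises when two fusion proteins bring the halves of an enzyme together in a reporter host, switching on a gene whose product converts a dye. The colour therefore lies several steps away from recruitment to a native septum, and the two can disagree. They do for *Bacillus subtilis* FtsW V204F and P206L, which keep their faint colour with full-length YneA although the overexpressed inhibitor no longer visibly reaches the septum. When colour is the only evidence for retained binding, one should image the inhibitor and, if a stable localizing segment exists, retest with that.

Septal fluorescence arises more directly, from inhibitor accumulating where it acts. Here it accumulates normally in the resistant cells, so the argument does not rest on the pale colonies. Inhibitor arrives and division continues, which points to activation or tolerance. Shortness without inhibitor suggests that division is already running ahead of growth, favouring activation.

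There is no need to construct a segment probe first. Proceed with the activation experiments, comparing septal wall synthesis and constriction rates in mutant and parent.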